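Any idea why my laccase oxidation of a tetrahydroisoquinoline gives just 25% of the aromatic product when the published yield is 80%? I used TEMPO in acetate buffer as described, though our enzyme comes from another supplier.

My best bet is that you are adding less effective enzyme activity than the authors did. Suppliers define units with different substrates and conditions, and laccases differ in how well they oxidize TEMPO. Check the source organism: a high-potential enzyme such as Trametes versicolor laccase is much better at this than the Myceliophthora one. Assay yours by the paper's method, usually with ABTS, and match units rather than mass.

Oxygen supply is the next suspect. Stir vigorously in a flask no more than one-fifth full, open to air or under an oxygen balloon. Also measure the pH after adding the amine, which can overwhelm dilute acetate. Readjust to the published value, typically 4.5 to 5. If your substrate is a hydrochloride, try the free base, since chloride inhibits many laccases.

To distinguish these, run three small reactions at the corrected pH: a control, one with triple the enzyme, and one under oxygen. Follow them by LC-MS or TLC. Remaining starting material or dihydroisoquinoline means oxidation has stalled, so add fresh enzyme and TEMPO in portions, because oxidized TEMPO gradually inactivates laccase.

If crude conversion is already good, look at the workup. Basify to about pH 9 before extracting a neutral isoquinoline, while a quaternary product will largely stay in the water. If conversion remains poor, buy the authors' exact enzyme.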